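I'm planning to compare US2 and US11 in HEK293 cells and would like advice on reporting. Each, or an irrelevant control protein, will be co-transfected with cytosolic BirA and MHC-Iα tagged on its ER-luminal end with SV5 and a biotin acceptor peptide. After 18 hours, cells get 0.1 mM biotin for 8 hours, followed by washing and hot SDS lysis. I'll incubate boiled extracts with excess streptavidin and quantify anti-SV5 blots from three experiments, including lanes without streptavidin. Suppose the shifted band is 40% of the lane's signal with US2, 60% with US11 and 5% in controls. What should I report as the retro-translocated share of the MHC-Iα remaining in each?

Report about 40% for US2 and 60% for US11, alongside the 5% control. If you also give the increases over control, label them as 35 and 55 percentage points.

The shifted share measures molecules whose luminal tag has reached the cytosol. Could BirA also label protein still inside the ER? It has no signal sequence and cannot cross the membrane, and hot SDS inactivates it before the compartments mix. Appreciable luminal labelling would also appear in your control, which shifts only 5%, so it cannot explain these values. With streptavidin in excess, shifted signal divided by total lane signal gives the retro-translocated share of the MHC-Iα remaining at harvest.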